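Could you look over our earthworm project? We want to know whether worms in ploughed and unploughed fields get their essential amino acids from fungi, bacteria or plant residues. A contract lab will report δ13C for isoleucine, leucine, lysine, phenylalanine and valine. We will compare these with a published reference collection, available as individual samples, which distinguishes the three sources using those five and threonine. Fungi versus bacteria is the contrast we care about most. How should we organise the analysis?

Most people would delete the threonine column, classify the worms and cite the published accuracy. That accuracy belongs to six amino acids, however, and a single omission can spoil a separation. In one phytoplankton library, diatoms and prasinophytes overlap without isoleucine, while all the groups stay apart without lysine. That doesn't tell us how your soil sources will behave without threonine, so check before sending samples.

Fit a linear discriminant model to the references using all six, after subtracting each sample's six-acid mean from its values. Fit another using your five, recalculating the means over those five. Cross-validate both, and count how often fungi are called bacteria and the reverse. Give those errors the most weight, because well-classified plants can flatter the overall score.

If fungi and bacteria remain distinct, centre the worms over the same five and classify them. If they overlap, ask the lab to add threonine. Should that prove impossible, compare each centred amino acid between ploughed and unploughed fields, and report any differences without naming a food source.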